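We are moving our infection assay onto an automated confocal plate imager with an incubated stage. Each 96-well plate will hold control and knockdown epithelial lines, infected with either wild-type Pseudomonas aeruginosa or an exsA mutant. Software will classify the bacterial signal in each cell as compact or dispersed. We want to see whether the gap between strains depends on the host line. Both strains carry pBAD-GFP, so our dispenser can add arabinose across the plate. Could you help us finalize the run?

Switch wild type to a GFP reporter driven by a type III secretion system (T3SS) promoter, and program the dispenser to deliver arabinose only to the exsA wells. That mutant must keep pBAD-GFP because it cannot turn the reporter on.

Plate-wide induction can reduce wild-type secretion and cytoplasmic spread, while the mutant remains in vacuoles whatever you add. Your software could then correctly call wild-type signal compact when the label had made it so. The strain gap would narrow before any host effect came into play, and the usual quality checks of intensity, viable counts and host death might not warn you.

Build the run in this order.

1. Devote a trial plate to wild type under both labels, comparing the fraction of invaded cells with spread in each host line. The evidence rests on a single bacterial background and construct, so there is no ready-made correction.
2. Grow wild type with and without pBAD-GFP, each in the presence and absence of arabinose. Use 2 mM EGTA to trigger secretion, then run precipitated supernatants on a gel, adjusted for culture density. Plate-wide induction is defensible only if secretion and spread are both intact. Do not assume less arabinose solves it.
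3. Infect the experimental plates at a multiplicity of 10.
4. Exchange the medium at 3 hours for one containing 200 µg/mL amikacin plus propidium iodide.
5. At 3.5 to 3.75 hours, dispense 20 µL of 10% L-arabinose into 180 µL in each mutant well, reaching 1%.
6. Acquire hourly between 4 and 20 hours. Classify only invaded cells that exclude propidium iodide, and keep brightness out of the strain comparison.

The reporter detects cytoplasmic bacteria consistently but misses T3SS-off bacteria in vacuoles. Label the wild-type output as T3SS-expressing bacteria, and stain a duplicate fixed plate with inside/outside antibodies if you need the entire population.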